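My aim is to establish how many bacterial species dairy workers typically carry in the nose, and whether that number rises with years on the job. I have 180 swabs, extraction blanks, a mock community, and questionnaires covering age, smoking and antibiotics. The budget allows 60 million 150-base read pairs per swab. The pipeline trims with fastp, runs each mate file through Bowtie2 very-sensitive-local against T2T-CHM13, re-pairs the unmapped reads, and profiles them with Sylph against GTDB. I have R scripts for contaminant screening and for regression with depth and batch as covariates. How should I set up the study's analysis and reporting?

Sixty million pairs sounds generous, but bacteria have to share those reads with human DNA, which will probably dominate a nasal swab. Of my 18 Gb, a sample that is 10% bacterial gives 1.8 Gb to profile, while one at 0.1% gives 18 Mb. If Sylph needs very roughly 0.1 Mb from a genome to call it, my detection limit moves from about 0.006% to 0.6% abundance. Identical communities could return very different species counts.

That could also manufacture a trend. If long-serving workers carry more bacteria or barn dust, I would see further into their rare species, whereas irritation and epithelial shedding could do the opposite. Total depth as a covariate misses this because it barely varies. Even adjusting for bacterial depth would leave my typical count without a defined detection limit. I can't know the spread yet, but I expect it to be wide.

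A common bacterial depth addresses that, but it works only on reads that survive host removal. Would another defensible filter give me a different answer? Mine drops a whole pair for a short human-like match in either mate. That could cost real species, while leniency could admit spurious ones, and richness counts a marginal call as fully as a dominant organism.

Logic takes me as far as wanting a comparison. That the gap can be around threefold in nasal Sylph profiles, with stricter filtering giving fewer species, is something it took an experiment to find, and the evidence is still thin. Abundance summaries tend to hide it because mostly rare species disappear.

I'll run each swab through default end-to-end Bowtie2 as well as my planned settings, holding the reference, contaminant screen and subsampling depth constant. For each version I'll report the median count and the slope on years worked, adjusted for age, smoking, antibiotics and batch. Neither count will be presented as true carriage, and a tenure effect must survive both.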